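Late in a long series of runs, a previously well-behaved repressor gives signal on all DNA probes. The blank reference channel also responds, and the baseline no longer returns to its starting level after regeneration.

The likeliest explanation is that the repressor has aggregated while sitting in the rack and is now coating the chip. A response on the blank channel means the binding doesn't need your probes, and the raised baseline means material is surviving regeneration. Carryover from dirty fluidics is the next possibility, followed by contaminated buffer or exhausted regeneration solution.

Stop the run and look at the unsubtracted traces to find where the reference response and baseline began to climb. Data from before then are probably usable if the controls held, but repeat the later cycles, because subtraction won't reliably correct them.

Replace the buffer and regeneration solution, then inject a few buffer blanks. If these still give a lasting response, suspect carryover and run the instrument's desorb procedure with a maintenance chip docked. To clean a streptavidin chip, try three 60 second pulses of 1 M NaCl with 50 mM NaOH, followed if necessary by a short pulse of 0.05% SDS. The alkali separates duplexes, so you'll need to recapture or reanneal the DNA.

Next, thaw a fresh aliquot, spin it at top speed in a cold microfuge for ten minutes, and test about 50 nM on the operator and a scrambled probe. If specificity returns, the old sample was the likely culprit. If the baseline stays high or fresh protein still sticks to the reference, move to a new chip. Sticking on a new chip too points to the stock, which needs gel filtration or replacing. Don't test the old sample on your new surface.

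For the next series, keep the rack at 4 to 10 °C if you can, and replace the diluted protein every few hours. Use at least 150 mM NaCl and 0.05% Tween 20, with 0.5 mM TCEP if the protein has free cysteines. An operator and scrambled control every ten cycles or so will show you when trouble starts.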